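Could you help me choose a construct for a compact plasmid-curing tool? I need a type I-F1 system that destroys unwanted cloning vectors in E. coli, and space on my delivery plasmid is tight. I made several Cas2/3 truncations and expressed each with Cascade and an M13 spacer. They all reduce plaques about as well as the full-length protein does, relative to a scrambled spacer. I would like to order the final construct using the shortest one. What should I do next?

Hold the order, because your shortest truncation could be dead. Type I-F1 Cascade can suppress M13 with no Cas2/3 present, so matching protection does not show retained activity.

Transform the truncation, full-length and Cascade-only strains with a multicopy plasmid bearing the protospacer and PAM, and separately with a non-target plasmid. Induce, select for every plasmid, and divide non-target by target colonies per microgram in at least three independent experiments. Expect partial interference from Cascade itself. Build your tool around the shortest truncation that clearly beats that baseline and approaches the full-length protein.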